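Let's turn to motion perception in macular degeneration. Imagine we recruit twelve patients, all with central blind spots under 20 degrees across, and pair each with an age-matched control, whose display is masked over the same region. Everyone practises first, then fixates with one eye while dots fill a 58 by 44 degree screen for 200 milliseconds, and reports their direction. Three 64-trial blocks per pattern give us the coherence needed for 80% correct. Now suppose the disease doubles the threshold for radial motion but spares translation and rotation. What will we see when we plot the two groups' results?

We will see the patients' radial thresholds sitting at about twice the controls', while the two groups overlap for translation and rotation. If controls need, say, 10% coherence for radial motion, patients will need about 20%. Individuals will scatter, but averaging three blocks for each of twelve people should leave a gap of 0.3 log units easy to see.

We might wonder whether masking the controls' display raises their thresholds enough to hide that gap. To do so, it would have to remove much of the motion signal. Yet even a 20 degree disc covers only about 310 of the screen's 2,550 square degrees, or roughly 12%, and direction can be judged by pooling dots across the large field that remains. Each patient also loses the same region as their partner, including the centre of the radial pattern, so whatever the loss costs, both pay it. And 200 milliseconds leaves neither time to gain a better view by moving their eye.

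Our two curves therefore run together at translation and rotation, and separate at radial motion.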